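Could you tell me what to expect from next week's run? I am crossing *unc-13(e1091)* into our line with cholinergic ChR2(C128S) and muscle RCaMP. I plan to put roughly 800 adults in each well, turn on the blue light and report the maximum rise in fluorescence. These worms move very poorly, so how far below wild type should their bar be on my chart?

Plotting only the maximum is usual, but it would make this severe priming mutant look normal. Expect a wild-type-sized peak followed by an earlier decline.

Stimulate for 120 seconds, subtract baseline and the blue-light offset, and divide each trace by its own peak. First check that a known mutant, such as *unc-17(e113)*, reproducibly falls below the scatter between wild-type pools. Some priming mutants lack the early decline, so its absence would not establish normal release. For your figure, put the normalised time courses beside the raw peaks.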